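A process that starts late looks exactly like one that has failed, until somebody waits long enough. Enzymes that burst bacteria illustrate this. An impaired variant may leave a suspension cloudy for an hour, possibly while wall damage accumulates, and yet kill about as well as the normal enzyme by three hours. A run timed for the normal enzyme records only the lag. Any assay whose endpoint was chosen for its fastest sample carries this risk.

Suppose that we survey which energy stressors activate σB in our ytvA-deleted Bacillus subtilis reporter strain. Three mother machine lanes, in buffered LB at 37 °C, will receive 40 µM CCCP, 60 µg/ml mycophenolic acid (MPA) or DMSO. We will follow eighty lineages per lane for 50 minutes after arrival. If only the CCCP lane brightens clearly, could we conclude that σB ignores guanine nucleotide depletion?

One brief window is being applied to stimuli that need not act equally fast, so a blank could mean either delay or inactivity. CCCP stands in for the normal enzyme and MPA for the lagging variant. A bright CCCP lane proves that the reporter works, but says nothing about whether we waited long enough for MPA. We would wrongly exclude a real inducer.

In this system, MPA takes about 190 minutes to give half-maximal fluorescence and then holds a high level. CCCP takes about 20 minutes, and its response subsides. Schedule them separately.

1. Score CCCP at its early peak.
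2. Image MPA and DMSO lanes every 10 minutes for at least 10 hours.
3. Calculate fractional induction as (mean signal − baseline)/(maximum − baseline).
4. Score MPA, or apply any second challenge, where this stays above roughly 0.9. Pending the pilot, allow an estimated 6–8 hours.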